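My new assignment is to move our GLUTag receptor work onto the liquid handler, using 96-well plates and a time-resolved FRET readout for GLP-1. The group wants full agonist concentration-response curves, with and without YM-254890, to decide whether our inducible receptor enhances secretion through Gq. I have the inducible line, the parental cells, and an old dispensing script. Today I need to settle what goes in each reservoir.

Most people would fill the stimulus reservoir with forskolin/IBMX, reasoning that cAMP bypasses Gq. But YM cuts that secretion in GLUTag cells regardless of my receptor, and going down to 100 nM does not remove the problem. My whole curve could sink and look like Gq dependence. A different reader will not help, because the cells really are releasing less hormone.

So the reservoir gets PMA, for a final 300 nM. It activates protein kinase C directly, and YM leaves the resulting release intact. I can expect around four times basal after two hours in 1 mM glucose.

Next I need a YM dose. I will pretreat for 15–30 minutes, titrate around 100 nM against agonist-evoked calcium, and use the least that gives nearly complete block. The calcium response to 15 mM KCl must remain normal.

Each plate needs basal wells, PMA-only wells, and the agonist series on PMA, all under both vehicle and YM, for induced and parental cells. If YM lowers the PMA-only wells, I stop before fitting anything.

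I also have to see the agonist's effect on this new background. If it vanishes, I will try 50 mM KCl, which mostly escapes suppression, although the evidence is thinner. An effect seen only with forskolin/IBMX would leave me with a tentative answer needing genetic support.

At each concentration, I will calculate 100 × (agonist with PMA / PMA only − 1), using the denominator from the same pretreatment. Curves that flatten under YM across independent runs point to Gq, while overlapping curves despite calcium blockade point away. I will plot raw concentrations too, since normalization can conceal a collapsed response.

Finally, a companion plate will test Gi/o by direct secretion measurement after overnight pertussis toxin at 100 ng/mL, with inhibition by 1 µM somatostatin as the positive control. That plate can use forskolin/IBMX, whose response the toxin spares.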